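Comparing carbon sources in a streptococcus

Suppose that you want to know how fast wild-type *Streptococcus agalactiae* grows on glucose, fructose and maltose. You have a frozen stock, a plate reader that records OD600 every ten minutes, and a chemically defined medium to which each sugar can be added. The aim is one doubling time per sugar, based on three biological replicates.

Grow three colonies separately overnight in Todd Hewitt broth, subculture in that broth to an OD600 near 0.4, and save pellets. Wash twice in sugar-free defined medium and start the assay near 0.05. Avoid adapting cells beforehand, because one to three overnights in defined medium can enrich mutants of FabT, the fatty acid synthesis repressor, and so may overstate wild-type growth. Instead, omit the first one or two doublings when fitting log OD. Evidence covers only one strain background and recipe, so check your own by sequencing *fabT* from whole inoculum and endpoint populations, looking for mixed peaks.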